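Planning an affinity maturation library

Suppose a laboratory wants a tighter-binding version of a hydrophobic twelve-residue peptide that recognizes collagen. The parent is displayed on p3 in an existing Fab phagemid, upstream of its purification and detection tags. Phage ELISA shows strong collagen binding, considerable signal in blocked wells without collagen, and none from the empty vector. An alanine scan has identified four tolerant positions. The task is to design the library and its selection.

Settle the linker first, because every variant will inherit it. A long tagged linker can combine with a hydrophobic peptide to cause background, which selection may then reward. An empty vector cannot reveal this.

Reclone the unchanged parent with three alanines before p3, omitting tags and amber codon. Compare serial dilutions of both formats, matched for virions, on collagen and blocker alone, alongside both empty vectors. This check matters because the effect's generality is unknown. If only the background disappears, randomize the four positions in the short format. If it persists, examine plastic and blocker binding before building anything.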